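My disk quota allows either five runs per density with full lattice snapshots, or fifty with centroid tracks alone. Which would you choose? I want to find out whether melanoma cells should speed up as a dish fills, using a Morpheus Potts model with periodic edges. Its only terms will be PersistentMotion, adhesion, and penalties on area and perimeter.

The smaller files discard shape, and your rules leave open whether a shape stays in one piece. Whenever a summary omits the property that can go wrong, collecting more summaries just makes the error look dependable.

Here, cells under propulsion may split and leak through their neighbours. That probably exaggerates movement in a full dish, so fifty runs could agree on an acceleration that whole cells would never show.

Keep the snapshots, and check integrity before believing any speed-up, particularly one without a rise in persistence. Count the separate patches belonging to each cell, merging across the edges, and see whether breakage grows with density. Also save room to repeat every density with just ConnectivityConstraint added, as this can flip the trend. Once you've confirmed that lone cells still migrate properly, base your prediction on those runs.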